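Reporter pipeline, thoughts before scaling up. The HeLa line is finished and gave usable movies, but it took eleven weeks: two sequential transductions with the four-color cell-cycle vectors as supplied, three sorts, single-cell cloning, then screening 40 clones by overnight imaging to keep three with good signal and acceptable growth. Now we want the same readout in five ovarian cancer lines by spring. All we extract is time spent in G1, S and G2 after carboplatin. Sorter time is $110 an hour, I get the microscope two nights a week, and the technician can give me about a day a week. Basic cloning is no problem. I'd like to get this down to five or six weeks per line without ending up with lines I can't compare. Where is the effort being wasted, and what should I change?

Most of the waste is in building four colors for a three-phase readout, then cloning. The fourth color, H1.0-mMaroon1, reports mitotic condensation, which you don't score. Its stable expression can also slow U2OS growth, so it may have cost you HeLa clones, though that is uncertain. I'd switch to one vector, one sort and polyclonal pools. Pools also make the comparison fairer, since individual ovarian cancer clones can differ in carboplatin sensitivity.

My first choice is PIP-FUCCI, which marks both boundaries of S phase with two colors from one construct. I'd use a lentiviral version with a selectable marker, adding a far-red nuclear label only if tracking needs it. The catch is that its PIP degron also responds to DNA damage, so carboplatin could make G1 or G2 cells look like S. Before committing, test one line at your working dose against a 30-minute pulse of 10 µM EdU plus DNA content.

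If they disagree, the fallback is fluorescent PCNA, which needs sharper imaging to score replication foci, or co-transducing your existing vectors and sorting once. For that route, delete H1.0-mMaroon1 from the SLBP plasmid before packaging (check the map, cut with EcoRI, religate the purified backbone and sequence). Give each vector its own resistance marker, since the remaining colors all oscillate. When sorting, avoid Geminin-low cells brightest for both Cdt1 and SLBP, which are often quiescent or senescent.

For each line, week one is transduction at an MOI of about 0.3, with kill curves done while the virus is being made. Weeks two and three cover selection and expansion, ending with one sort of at least 100,000 moderately bright cells. The gate must include cells positive for either color, or you'll select by phase. Week four is recovery and freezing, and weeks five and six are validation, though slow lines may run over. At about an hour per line, sorting should total around $550 plus setup.

For comparability, use one virus batch and the same gating and scoring rules. Each pool should double within about 15% of its parent's time and have a similar DNA profile and carboplatin dose response, with phase durations compared against its own untreated control. HeLa needs the new reporter too if it joins the comparison.

Run two staggered batches, putting the technician's day toward expansion and plate assays. One multiwell movie can check a whole batch, but book your two nights consecutively and ask for the intervening day, since carboplatin-delayed phases can outlast an overnight movie.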